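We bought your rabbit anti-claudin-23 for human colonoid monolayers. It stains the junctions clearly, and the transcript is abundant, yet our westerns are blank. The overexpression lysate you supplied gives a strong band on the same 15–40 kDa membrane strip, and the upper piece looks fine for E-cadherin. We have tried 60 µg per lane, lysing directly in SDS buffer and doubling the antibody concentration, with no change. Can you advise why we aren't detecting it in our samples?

The endogenous protein is most likely running above 40 kDa, outside the strip you probed. In human colonic cells, claudin-23 can run near 130 kDa, probably as an SDS-stable oligomer, even though overexpressed protein runs at 32 kDa. Our control therefore doesn't tell you where to cut, and the position in colonoids needs confirming. Your changes make loading, extraction and antibody concentration less likely explanations.

We suggest the following:

1. Probe an uncut membrane from a gradient gel covering 15 to 250 kDa, including the well region. You can reprobe your existing upper piece first, but residual E-cadherin signal near 120 kDa could easily be mistaken for claudin-23.

2. On that gel, compare aliquots of sonicated SDS lysate with fresh 100 mM DTT, held at 37°C for 30 minutes, 70°C for 10 minutes or 95°C for 5 minutes, since heating can also aggregate claudins. If gentler heating restores a band near 32 kDa, keep that condition, but a stable oligomer may persist in all three.

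3. Include tenfold and hundredfold dilutions of our control. If these are faint or absent, sensitivity may be limiting, since abundant transcript doesn't guarantee abundant protein. Try a membrane fraction from differentiated monolayers with a high-sensitivity substrate.

4. Confirm any higher band, and the junctional staining, by two independent CLDN23 knockdowns or a knockout in equally differentiated monolayers, as either could reflect cross-reactivity. Quantify the band that falls with depletion, whatever its size.

If the whole membrane stays blank, try an antibody against another epitope, since modification of the endogenous protein could mask ours. Please also send us the uncropped images and lot number so that we can investigate.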